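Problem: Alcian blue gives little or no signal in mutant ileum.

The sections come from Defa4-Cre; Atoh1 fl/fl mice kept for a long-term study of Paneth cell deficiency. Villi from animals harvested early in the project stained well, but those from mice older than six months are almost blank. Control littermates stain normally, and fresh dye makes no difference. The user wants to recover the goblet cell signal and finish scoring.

Likely cause: The goblet cells are missing. With age, this cross progresses from Paneth cell loss to general secretory cell loss in the small intestine, leaving the colon intact. Adjusting the stain cannot recover absent cells.

Check: Process ileum and colon from one affected mouse together, alongside ileum from an age-matched control. Stain for MUC2, chromogranin A, and lysozyme. If mutant ileum lacks all three while its colon shows MUC2 and chromogranin A, the loss is biological. Evaluate DCLK1 on its own, as ileal tuft cells do not always require Atoh1. Tally each lineage per crypt-villus unit across your harvest ages to find when the change appeared.

Action: Record the low scores as real, and reclassify affected animals as deficient in small intestinal secretory cells. Restrict Paneth-specific conclusions to young animals with verified goblet and enteroendocrine populations, and support them with a second ablation strategy.

Caution: This pattern rests on limited observations in mice that overproduce TNF. Six months is a rough guide, and other drivers, other genes, or brief inducible deletions may behave differently.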